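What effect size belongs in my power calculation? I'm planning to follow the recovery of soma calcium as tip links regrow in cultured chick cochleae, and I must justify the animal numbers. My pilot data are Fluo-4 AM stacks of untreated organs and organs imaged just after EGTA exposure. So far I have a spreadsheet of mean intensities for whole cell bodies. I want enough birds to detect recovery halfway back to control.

Most people would feed that spreadsheet straight into a calculator, but its fractional drop is probably too small. Whole-cell outlines include apical dye, apparently lodged in organelles, that stays lit after tip links break. At equal relative scatter, halving the apparent effect roughly quadruples the required sample.

Remeasure the pilot in lengthwise reslices, from mid-cell to just inside the basal end, staying below any puncta. Expect EGTA to roughly halve this signal, making halfway recovery about a quarter of control. Use your remeasured difference and between-bird variation, and keep that region throughout the study.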